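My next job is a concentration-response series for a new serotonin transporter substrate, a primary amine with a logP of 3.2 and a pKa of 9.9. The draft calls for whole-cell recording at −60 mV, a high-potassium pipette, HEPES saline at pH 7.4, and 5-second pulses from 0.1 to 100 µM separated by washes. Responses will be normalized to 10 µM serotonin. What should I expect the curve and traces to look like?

This molecule is greasy and can shed its charge. For such compounds the membrane is a poor barrier, because the small uncharged fraction is replenished as fast as it crosses. Dosing the outside also doses the inside, and washing reverses the flow.

Internal amine can inhibit this transporter, so I expect a depressed maximum and perhaps a curve that bends down at the top. On washout, escaping amine may prolong the current or make it rebound. I could end up describing an ordinary substrate as a partial one that is slowly released. The high-potassium pipette won't prevent that.

Other groups have had mixed results, so this forecast needs checking. Still, I'll collect the main dataset, serotonin included, in 10 mM MES at pH 5.5, where there is about 80-fold less neutral base. Serotonin's Km should move only from roughly 0.7 to 1.1 µM, and the amine's amplitudes should largely recover.

Its decay may remain deceptively slow even in acid. I'll therefore apply five to ten times Km and compare a buffer wash with a direct switch, within 100 ms, into 100 µM cocaine at pH 5.5, for both substrates. If rebinding explains all the slowness, cocaine should bring the amine to serotonin's rate of about 3 s⁻¹.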